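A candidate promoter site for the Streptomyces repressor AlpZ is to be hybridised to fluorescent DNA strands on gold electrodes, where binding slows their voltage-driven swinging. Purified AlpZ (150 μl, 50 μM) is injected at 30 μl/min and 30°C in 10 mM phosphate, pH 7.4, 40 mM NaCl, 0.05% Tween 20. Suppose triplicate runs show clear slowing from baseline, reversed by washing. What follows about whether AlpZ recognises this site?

Suppose I announced that AlpZ recognises this site and later proved wrong, despite a steady baseline, matching triplicates and clean reversal. What would I have missed? Those checks show that something reproducibly and reversibly slows the DNA, but none asks whether its sequence matters.

That takes me back to the injection. Repressors typically bind their operators at roughly nanomolar concentrations, but also bind ordinary DNA, often in the micromolar range. Here AlpZ is at 50 μM, roughly a thousandfold or more above what specific binding should need. The buffer contains only 40 mM NaCl, which strengthens electrostatic attraction to the phosphate backbone, and Tween will not suppress that. Even a weak nonspecific dissociation constant of 50 μM would give about half occupancy, and each strand offers many overlapping sites. Such binding would add drag and wash off readily, just as observed. I think this is likely at this concentration.

Could the protein solution simply be more viscous? At roughly 1–3 mg/ml, I would expect a change of only about a percent, so that is a weaker explanation for clear slowing.

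I can conclude that AlpZ probably associates reversibly with the tethered DNA, but not that it recognises this site, because an unrelated sequence would probably slow too. I would titrate from about 0.1 to a few hundred nanomolar, comparing the candidate with a scrambled duplex of equal length and a known operator, ideally also at about 150 mM salt or with competitor DNA. Clearly tighter binding or slower dissociation than on the scrambled sequence would demonstrate recognition.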